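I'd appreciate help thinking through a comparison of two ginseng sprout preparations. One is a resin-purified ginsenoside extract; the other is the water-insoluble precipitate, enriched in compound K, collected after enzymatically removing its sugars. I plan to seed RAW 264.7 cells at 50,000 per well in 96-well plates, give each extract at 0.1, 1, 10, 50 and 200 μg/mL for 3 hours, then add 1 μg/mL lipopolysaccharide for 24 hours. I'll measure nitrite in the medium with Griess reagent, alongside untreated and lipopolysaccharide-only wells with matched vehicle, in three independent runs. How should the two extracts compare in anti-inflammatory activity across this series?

Removing sugars from ginsenosides makes them less polar and better able to enter cells, so there is good reason to expect the compound K preparation to suppress nitric oxide production at lower doses than the parent extract. The same change, however, makes it considerably more cytotoxic, and Griess reagent cannot distinguish quieter macrophages from fewer living ones.

Compound K has a molecular weight of about 623, so your 10, 50 and 200 μg/mL doses would be about 16, 80 and 320 μM if the material were pure. Even at 30% content, the top two would be roughly 25 and 100 μM. Compound K commonly damages cultured cells in the tens of micromolar over a day, and your exposure lasts 27 hours. Substantial killing is therefore likely at 200 μg/mL and plausible at 50, while the heavily glycosylated parent ginsenosides are generally much better tolerated. This could account for most of the difference at the top of the series, and matched vehicle wells will not reveal it.

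The precipitate may also come out of solution on dilution into medium, making high doses uncertain and adding turbidity at 540 nm. That is a smaller problem, which you can handle by clearing the supernatants and including cell-free extract blanks.

I would expect little effect from either extract at 0.1–1 μg/mL, a possible real advantage for the compound K preparation around 10 and perhaps 50, and modest inhibition by the parent extract at higher doses. At 200 μg/mL, the compound K wells will probably show nitrite near baseline largely because the cells are dead or damaged, so you should not read that as superior anti-inflammatory activity. Measure viability in the same wells after removing the medium, add doses between 5 and 50 μg/mL, and compare the extracts only where viability remains around 90% or more of the lipopolysaccharide control.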